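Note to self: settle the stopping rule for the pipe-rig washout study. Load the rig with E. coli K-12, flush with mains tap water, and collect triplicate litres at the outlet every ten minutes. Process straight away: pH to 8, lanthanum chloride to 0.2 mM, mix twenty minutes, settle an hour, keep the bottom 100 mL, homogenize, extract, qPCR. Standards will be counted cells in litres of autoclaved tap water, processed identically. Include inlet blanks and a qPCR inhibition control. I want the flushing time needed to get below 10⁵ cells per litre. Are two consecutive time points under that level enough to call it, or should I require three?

Two readings or three will protect you against a noisy dip, but neither helps if every reading is biased low, so it matters whether the standards behave like the samples. Incomplete settling, losses in the discarded 900 mL and lanthanum interfering with extraction should largely cancel when counted cells go through the same procedure. Inlet blanks cover background, and the inhibition control covers the PCR itself.

The cancellation depends on having the same water, however, and your standards use autoclaved water while your samples use fresh mains. Mains water usually carries chlorine or chloramine, which autoclaving depletes. With no quench in the protocol, sampled cells remain exposed for at least eighty minutes of mixing and settling, while the standards are largely spared. That could damage target DNA or release it from cells, changing its recovery. Heating also drives off carbon dioxide and can precipitate minerals, altering the chemistry that forms the lanthanum floc, and resetting the pH to 8 does not restore them.

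How large the combined bias would be depends on your supply. The worrying direction is poorer recovery from real samples, which would make the rig seem to pass 10⁵ cells per litre too soon. Triplicates would share the error, the blanks would look clean, and the inhibition control would pass because the loss occurred before amplification.

As for the count, processing takes well over an hour, so you will be deciding retrospectively from bottles already collected. A third point costs ten more minutes of flushing and three more preparations, and gives some protection against a late release of cells from the pipe wall. That seems worth having.

Before running it, put sodium thiosulfate in the collection bottles, and make the standards in fresh, unautoclaved mains water given the same quench before the cells are added. Then require three consecutive points below the threshold, and report the first of them as the flushing time, understood as the point when qPCR-detectable cell equivalents at the outlet fell below your limit.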